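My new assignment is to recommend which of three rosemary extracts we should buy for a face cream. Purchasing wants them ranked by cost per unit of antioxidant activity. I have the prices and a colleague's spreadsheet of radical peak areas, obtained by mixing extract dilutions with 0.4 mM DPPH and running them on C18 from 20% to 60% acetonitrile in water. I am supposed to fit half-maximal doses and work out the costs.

I can't price anything from these areas yet. Aqueous gradients themselves reduce DPPH, possibly taking over half of 0.4 mM, which would exaggerate potency and understate cost. I'll inject DPPH alone at 0.5–3 mM under identical conditions and plot the ratio of radical area (517 nm) to reduced-form area (330 nm) against concentration. Then I'll repeat the assays, with proportionally more extract, above where that ratio plateaus without detector saturation. My provisional choice is 2.5 mM, but thresholds vary, so our own curve decides. The costing comes afterwards.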